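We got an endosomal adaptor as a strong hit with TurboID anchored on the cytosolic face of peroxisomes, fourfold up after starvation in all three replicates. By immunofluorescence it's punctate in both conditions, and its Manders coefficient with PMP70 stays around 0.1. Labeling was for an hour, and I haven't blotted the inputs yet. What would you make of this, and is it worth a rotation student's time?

It's worth a month of a student's time, provided the inputs hold up. The results are compatible: TurboID accumulates an hour of brief encounters, while Manders gives a snapshot dominated by the bulk of the adaptor. Transient endosome contacts with peroxisomes could produce both. So could endosomes parked beside peroxisomes, since adjacent puncta may barely overlap.

Blot inputs and streptavidin eluates first, since a fourfold rise in adaptor abundance would explain the hit. Check bait levels and total biotinylation too, and match biotin between the media.

Meanwhile, draw line profiles across peroxisomes in your existing images. If adaptor peaks sit beside PMP70, compare puncta-to-peroxisome distances in fed and starved cells, using randomized positions in the same region to control for crowding.

The other main concern is specificity. Run cytosolic TurboID and a mitochondrial outer membrane version, fed and starved, and confirm that your bait stays peroxisomal. Starvation can also trigger pexophagy, so look in your existing data for NBR1 and other autophagy proteins rising alongside it. A rise in many endosomal proteins would suggest whole organelles coming together.

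If enrichment survives normalization to input and is peroxisome-specific, have the student try 10 to 15 minute labeling pulses and live two-color imaging, scoring contact frequency and duration by distance, against randomized positions. Proximity ligation with PMP70 is an alternative if tagging disturbs the adaptor, provided both antibodies see cytosolic epitopes. If abundance or the cytosolic control explains the rise, move on, and keep a second hit ready so the rotation doesn't depend on this one.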